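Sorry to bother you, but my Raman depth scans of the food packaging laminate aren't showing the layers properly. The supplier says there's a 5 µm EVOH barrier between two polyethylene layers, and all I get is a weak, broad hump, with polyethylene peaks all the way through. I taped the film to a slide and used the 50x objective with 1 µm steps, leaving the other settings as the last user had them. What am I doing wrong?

Most likely the confocal pinhole or slit was left wide open, so you're collecting from the whole film at once. Select confocal mode with a pinhole of about 25 to 50 µm and lengthen the exposure. To check, scan through the surface of a silicon wafer: the 520 cm⁻¹ profile should be only a few micrometres wide. If it's much wider, the settings or objective are responsible, so check that your 50x isn't a low aperture, long working distance version.

If silicon looks sharp, the likely cause is refraction. A dry objective's focus stretches as it goes into plastic, and the true depth is about 1.5 times the stage movement. An oil immersion objective largely fixes both, provided you record the oil's spectrum first.

If the hump is in the spectrum itself, it may be fluorescence from the slide or tape, especially at 785 nm. Mount the film taut over a hole and measure away from the tape.

Some polyethylene signal will remain even in a good scan, and EVOH shares many of its bands. Plot the EVOH features around 800 to 900 cm⁻¹ relative to polyethylene at 1295 cm⁻¹.

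The surest fallback, and the best way to verify the thickness, is a cross section. Clamp the film, cut it with a fresh razor blade and scan across the edge in 0.5 µm steps.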